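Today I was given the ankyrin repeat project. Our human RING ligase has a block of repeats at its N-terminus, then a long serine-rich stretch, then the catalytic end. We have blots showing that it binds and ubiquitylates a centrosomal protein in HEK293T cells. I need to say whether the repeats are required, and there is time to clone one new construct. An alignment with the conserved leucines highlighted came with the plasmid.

I'll spend that construct on removing all the repeats, cutting where their predicted fold ends and keeping the whole serine-rich stretch. Changing the leucines could leave a misfolded lump that disables an otherwise capable ligase. Trimming down to the RING could discard a binding site in the linker. Either would make dispensable repeats look essential.

I'll assay binding and ubiquitylation separately, beside wild type, vector and our inactive RING control. If both persist at matched expression, the repeats aren't needed here. A loss would call for folding checks and different boundaries.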